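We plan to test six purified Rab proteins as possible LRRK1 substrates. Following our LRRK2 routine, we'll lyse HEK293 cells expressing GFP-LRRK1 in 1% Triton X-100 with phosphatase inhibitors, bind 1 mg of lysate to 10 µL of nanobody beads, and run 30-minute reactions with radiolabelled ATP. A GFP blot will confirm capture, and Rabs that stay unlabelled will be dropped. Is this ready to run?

You intend to act on negative results, and your assurance that the enzyme is good is that it is present. But a protein can survive isolation as a handsome band while losing much of its function. When that happens, the weakest reactions are the first to disappear below detection.

The step that matters here is the lysis borrowed from LRRK2. LRRK1 comes down in normal amounts from 1% Triton, but with low kinase activity. The detergent may separate an active multimer, though that hasn't been tested. Your GFP blot would look reassuring while you discarded a real but modest substrate.

Before starting, replace Triton with 0.3% (w/v) CHAPS, which keeps activity nearer that of recombinant LRRK1. Digitonin at 1% also works, at greater cost. Wash without Triton, twice in HEPES buffer with 500 mM NaCl, once with 150 mM NaCl and once in kinase buffer. Include 1 µM Rab7A as a positive control and kinase-inactive LRRK1 for background. CHAPS extracts only about half as much cellular Rab7A, but you are supplying purified substrates, so choose the buffer for the kinase's sake.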